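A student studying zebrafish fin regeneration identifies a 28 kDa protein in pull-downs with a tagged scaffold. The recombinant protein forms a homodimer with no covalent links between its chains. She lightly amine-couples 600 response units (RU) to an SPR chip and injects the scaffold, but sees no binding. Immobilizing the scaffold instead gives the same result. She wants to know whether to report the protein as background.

**1. What could both experiments have missed?**

The scaffold may bind the dimer interface, which is exposed on free subunits in lysate but buried in both SPR arrangements.

**2. What should she do next?**

She should split the immobilized dimer with 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2, restore running buffer, and reinject scaffold once about 300 RU remain.

**3. When is rejection justified?**

It is justified if the signal has halved, confirming monomers, and scaffold still fails to bind. Without halving, a negative leaves the question open.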